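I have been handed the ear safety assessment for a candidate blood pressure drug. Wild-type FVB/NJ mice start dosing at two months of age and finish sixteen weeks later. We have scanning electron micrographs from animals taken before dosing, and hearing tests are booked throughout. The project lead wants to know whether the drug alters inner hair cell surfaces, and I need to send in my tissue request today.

These mice will finish at nearly six months, so I need vehicle-treated animals collected alongside them. FVB/NJ cuticular plates can broaden and acquire a little knob by about four months with hearing intact. Using the predose images, I could blame the drug for that. Only one colony supports this pattern, and my vehicle group will show whether ours shares it. I will set criteria from that group at matching cochlear locations and reserve opposite ears for radial transmission electron microscopy sections. Where surface bulges look alike, a continuous, dense interior suggests age, while breaks or displacement suggest injury.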